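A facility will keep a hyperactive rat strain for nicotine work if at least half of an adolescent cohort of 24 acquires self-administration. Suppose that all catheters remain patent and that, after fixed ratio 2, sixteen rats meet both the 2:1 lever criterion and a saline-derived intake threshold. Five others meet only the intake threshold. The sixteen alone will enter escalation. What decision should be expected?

Model answer: Classification stops early, and this tends to undercount slow successes, as when rare sugar-binding phages are missed after too few selection rounds. Rats with substantial intake can likewise discriminate only during escalation, so the five may include late acquirers. Omitting them could distort a comparison between strains.

For it to alter this decision, however, the early count would have to fall below twelve. It is already sixteen, and late acquirers could only raise it, to at most 21.

The strain will be kept either way. Advance the sixteen as planned, and record that at least two-thirds of the cohort acquired, which meets the facility's requirement without further testing.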